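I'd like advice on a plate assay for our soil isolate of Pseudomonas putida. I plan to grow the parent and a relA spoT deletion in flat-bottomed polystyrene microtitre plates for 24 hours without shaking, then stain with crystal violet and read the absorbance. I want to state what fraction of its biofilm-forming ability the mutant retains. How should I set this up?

The usual routine is to wash, stain and call all retained dye biofilm, but that hides how much the answer depends on washing. Settled cells could inflate the reading, and vigorous rinsing could remove fragile growth. In three-day flow cells, (p)ppGpp-null mutants of Pseudomonas aeruginosa and some other species leave only residual aggregates. Your species and plates may behave differently, so test them.

1. Confirm that the mutant grows in suspension in this medium and that complementation restores biofilm.
2. Before staining, use an inverted microscope to photograph marked fields of both strains. Film them during a very gentle medium exchange to see what drifts.
3. Wash both more strongly, with identical volumes, speeds and repetitions that leave the parent's film intact. Photograph those fields again.
4. Stain parallel sets of gently and strongly washed wells, handling them alike afterwards. Include the air-liquid ring in your inspection, since it also takes up dye.
5. For each set, divide blank-corrected mutant absorbance by blank-corrected parent absorbance.

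If the ratios agree, keep the gentle wash. If stronger washing lowers the ratio, publish both with their wash conditions.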